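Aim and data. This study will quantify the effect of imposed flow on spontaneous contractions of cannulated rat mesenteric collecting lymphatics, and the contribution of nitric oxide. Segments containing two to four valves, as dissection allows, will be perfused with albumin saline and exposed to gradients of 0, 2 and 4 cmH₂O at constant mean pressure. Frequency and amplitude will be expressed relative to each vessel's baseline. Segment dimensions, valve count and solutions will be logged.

Valve count varies here, and it largely determines whether a healthy vessel responds. Segments with three or four valves rarely show inhibition at these gradients, so pooling would dilute the effect. The primary analysis will therefore use unsupplemented two-valve segments, which usually respond, before and after 100 µM L-NAME for 20–30 minutes. Longer segments will receive 1 mM luminal L-arginine and be reported separately as enhanced responses. They will be excluded from blockade tests because arginine often overrides L-NAME. As supporting evidence is limited, a pilot will check both preparations.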